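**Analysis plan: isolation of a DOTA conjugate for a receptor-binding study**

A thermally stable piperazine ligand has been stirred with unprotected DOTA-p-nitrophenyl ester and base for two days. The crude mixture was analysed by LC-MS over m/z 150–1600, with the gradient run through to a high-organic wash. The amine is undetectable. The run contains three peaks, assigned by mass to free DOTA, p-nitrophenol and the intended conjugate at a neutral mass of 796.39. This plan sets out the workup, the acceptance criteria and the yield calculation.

**Basis for the workup.** The batch will go directly to purification. Couplings with this reagent sometimes leave conjugate carrying one to three extra p-nitrophenyl groups, which appear as later C18 peaks at mass increments of 121.02. When those are present, the basic mixture is stirred at 70 °C for about 3 hours to convert them into product, since immediate HPLC would discard them.

Here, every peak is assigned and the intended conjugate is the only ligand-containing species. The scan range and gradient would have revealed adducts at neutral masses of 917.41, 1038.43 and 1159.45. Free p-nitrophenol is the normal leaving group and does not imply that they formed. Heating would have nothing to recover and will be omitted.

**Steps.**

1. The crude chromatogram and spectra will be filed with the reagent lot number to document this decision.
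2. The solvent will be removed, and the residue will be dissolved in water/acetonitrile and filtered. Clean, metal-free vessels will be used because the empty chelator binds stray metal ions.
3. The solution will be purified by C18 HPLC in water/acetonitrile with 0.1% TFA. Detection will use the ligand's absorbance, together with 317 nm to locate p-nitrophenol.
4. Fractions across the product peak will be analysed by LC-MS. Those with the correct mass, at least 95% purity and no metal complexes will be pooled. Mixed fractions will be retained for a second pass.
5. The pool will be freeze-dried, weighed and reanalysed before release for binding assays.
6. Isolated yield will be reported as 100 × moles of conjugate divided by moles of starting amine. The report will state how TFA counterions and residual water were accounted for.

**Later batches.** The origin of the adducts is not established, and their abundance may differ between reagent lots. Each new crude mixture will therefore be checked for them before the same direct workup is adopted.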